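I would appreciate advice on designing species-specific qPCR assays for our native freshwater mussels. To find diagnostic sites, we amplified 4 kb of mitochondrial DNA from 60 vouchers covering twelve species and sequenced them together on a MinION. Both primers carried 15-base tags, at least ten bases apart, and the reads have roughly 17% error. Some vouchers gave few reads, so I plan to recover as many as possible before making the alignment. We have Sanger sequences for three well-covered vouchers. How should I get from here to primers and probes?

Your assays depend most on assigning reads to the right voucher, so accept losing many. With reads this noisy, a four-edit tolerance can pick up corrupted tags or flanking sequence and blend species. A consensus could then contain dozens of errors instead of a handful, creating false diagnostic sites and hiding real ones.

1. Keep reads only when both tags match within two edits. Adjust the primer allowance on its own.
2. Filter for size and quality, then count. Thirty reads is the least I would use, and I would plan for upwards of 100.
3. Give vouchers under 30 a pass at three edits. If that fails, run more of their amplicon.
4. Cluster each voucher's reads, investigate any second species, and then build and polish.
5. Repeatedly downsample your three Sanger vouchers to several depths. If accuracy is still climbing at your working depth, add sequencing. Use them to verify the edit limit too, since evidence across pipelines is thin.
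6. Align the consensuses and place oligos over differences shared by all vouchers of the target species, avoiding uncertain indels. Confirm those sites by Sanger before ordering.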